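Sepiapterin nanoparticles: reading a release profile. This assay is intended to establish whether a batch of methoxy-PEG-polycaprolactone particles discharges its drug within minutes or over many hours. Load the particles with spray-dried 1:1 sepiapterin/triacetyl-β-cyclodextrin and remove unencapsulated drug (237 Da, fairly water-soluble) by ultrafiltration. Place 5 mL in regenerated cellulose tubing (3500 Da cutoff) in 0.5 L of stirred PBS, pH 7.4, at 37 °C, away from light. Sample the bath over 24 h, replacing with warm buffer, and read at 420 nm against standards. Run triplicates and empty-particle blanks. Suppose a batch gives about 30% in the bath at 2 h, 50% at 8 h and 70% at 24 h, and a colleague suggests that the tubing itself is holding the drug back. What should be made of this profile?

Let's ask what the tubing would have to do to fake this curve. At 237 Da, sepiapterin is far below the cutoff, and a fairly water-soluble molecule should bind little to regenerated cellulose. For a stirred 5 mL bag, we would roughly expect a free-drug half-time of an hour or so, whereas we need eight. The hundredfold larger bath also keeps back-diffusion negligible.

The shape helps too. Instant discharge followed by membrane passage would give approximately one exponential, so 30% at 2 hours would imply 76% at 8 hours and 99% at 24. Instead, our apparent rate constant falls from about 0.18 to 0.06 to 0.03 per hour. The tubing can blur an early burst, but it explains that tail poorly.

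What about the warm, aerated PBS? Sepiapterin can oxidise even in darkness, losing absorbance at 420 nm. That could depress the late percentages, but rapid discharge plus degradation would give an early peak or plateau, whereas our signal keeps climbing.

Then we have the triacetyl-cyclodextrin, which is hydrophobic and can itself retain drug. It may share responsibility with the polycaprolactone, but it is part of the formulation, so this affects the mechanism without changing how slowly the batch delivers.

We should read this as real release over many hours, with a faster initial fraction followed by a sustained tail. Running free sepiapterin through the same tubing would quantify the early lag for our colleague, but is unlikely to change that conclusion.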